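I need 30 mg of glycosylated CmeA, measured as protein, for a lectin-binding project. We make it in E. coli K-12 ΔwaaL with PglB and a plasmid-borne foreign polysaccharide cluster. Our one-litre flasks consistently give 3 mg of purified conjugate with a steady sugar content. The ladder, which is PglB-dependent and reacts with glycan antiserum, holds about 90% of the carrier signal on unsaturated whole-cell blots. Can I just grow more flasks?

Yes. Residual O-antigen genes in K-12 can hold back glycosylation in some systems, and deleting wbbH through wbbL is worth trying when measured conversion is low. Your blots show that nearly all the carrier is already modified in this very host, so keep it.

Ten litres would just meet your target, and twelve would leave a margin. Use the same flask geometry, medium and induction, and scale the resin to the pilot's total carrier load. Confirm conversion and sugar content on the pooled product.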